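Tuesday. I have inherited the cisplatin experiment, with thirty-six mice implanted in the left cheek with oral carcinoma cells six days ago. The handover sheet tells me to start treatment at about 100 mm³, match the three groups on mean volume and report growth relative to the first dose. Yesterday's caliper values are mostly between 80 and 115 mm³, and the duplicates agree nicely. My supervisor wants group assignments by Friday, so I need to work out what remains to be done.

My first question is how much of each reading is tumor. At this stage the lesion is inside the muscle, and I could get 100 mm³ from a cheek containing almost none. Close duplicates may only mean that we pinched the same tissue twice. Matching group means would guarantee little, and dividing by an inflated baseline would flatten growth. Calipers also tend to read large cheek tumors low, which would flatten it further.

So I need images before I assign anyone. I will book cone-beam CT without contrast, at 0.2 mm voxels, with five mice per scan.

Hand contouring would depend on my drawing habits, since tumor looks like the neighboring soft tissue. These implants are one-sided, so the right cheek can be my reference. I will have the software threshold teeth and bone, straighten the head and register it to its mirror image. It will then subtract the healthy tissue, filter the excess-thickness map and total the volume, allowing for voxels resized by warping.

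The approach has had little independent testing, and repeatable volumes are not necessarily accurate. I will look at every overlay, reposition and rescan several mice, and have tumor-free cheeks measured blind with both tools to find their floors.

Then I can pick an entry size above the imaging floor and well clear of rescan error. I will rank eligible mice by imaged volume and randomize within consecutive trios. I should warn my supervisor that reaching 100 mm³ on CT could take well beyond Friday.

Any fold-change will need a scan at both ends. I will also plot caliper-minus-CT differences against size throughout, since early agreement might not last.

If I cannot get scanner time, I will randomize everyone on Friday regardless of reading, drop the ratios and compare later absolute volumes. Whoever measures will see neither treatment nor previous values. That fallback is logical, though untested.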